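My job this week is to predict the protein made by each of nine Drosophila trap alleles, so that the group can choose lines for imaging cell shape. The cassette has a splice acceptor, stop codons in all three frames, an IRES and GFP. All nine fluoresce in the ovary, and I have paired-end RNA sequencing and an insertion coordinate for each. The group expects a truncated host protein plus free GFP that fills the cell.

These predictions depend on the actual junctions. If I simply paste the cassette after the nearest host exon, I assume that its designed acceptor is used. A cryptic acceptor just before GFP could remove the stops and IRES while leaving the ovary fluorescent.

I will therefore search both read orientations for the start of GFP, using a string absent from the fly genome and requiring a GFP-matching mate. From each hit, I will trace upstream to where cassette sequence ends, then map only the host portion. That boundary should follow a cassette AG and match a host donor upstream of the correctly oriented insertion.

Only then will I assemble and translate each transcript. If the stops and IRES remain, the group's expectation is reasonable. If they are gone, an in-frame coding exon could produce a GFP fusion with the host's localization, whereas an untranslated exon could still allow free GFP.

I have little basis for guessing how common bypass is in flies. Low IRES coverage would not settle it, so alleles without junction reads will stay marked as unresolved.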